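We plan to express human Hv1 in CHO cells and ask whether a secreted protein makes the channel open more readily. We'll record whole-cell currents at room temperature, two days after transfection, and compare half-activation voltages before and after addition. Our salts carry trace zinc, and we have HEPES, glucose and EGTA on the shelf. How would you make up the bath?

Start with what your "before" recording will represent. It is tempting to clean up a baseline with an additive, but that additive is a treatment too. If it pushes the same way as the thing being tested, its effect gets subtracted or leaves no room for a response.

Microbiologists meet this when testing light-activated disinfectant coatings. Bare, rough plastic can take many bacteria out of suspension, probably by adhesion, while coated plastic takes few in the dark. Subtracting the bare control understates the killing.

Your equivalent would be EGTA, added to mop up inhibitory zinc. In HEK293T cells, 1 mM alone shifts Hv1 activation by about −40 mV, and the activator albumin then adds nothing, probably because gating is saturated. In CHO cells this is only a suspicion, but it could cost you a real activator.

Use 100 mM HEPES, 100 mM NaCl and 10 mM glucose at pH 7.5, without chelator or added divalent ions. First compare plain bath, protein, 1 mM EGTA and both together, at matched pH, to measure any masking. If the protein works in plain bath, distinguish binding from zinc removal with the H140A mutant, which binds zinc poorly, and test association by FRET.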